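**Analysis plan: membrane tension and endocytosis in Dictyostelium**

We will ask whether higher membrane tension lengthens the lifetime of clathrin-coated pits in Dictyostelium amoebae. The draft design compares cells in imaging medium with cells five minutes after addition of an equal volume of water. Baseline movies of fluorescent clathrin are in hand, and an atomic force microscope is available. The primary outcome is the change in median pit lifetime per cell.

The design rests on a single twofold dilution whose mechanical effect has not been measured. Stimulated HL-60 cells can buffer a shock of that size, whereas a fourfold dilution should raise their tension. That evidence is limited, other laboratories' findings are mixed, and amoebae expel water through contractile vacuoles. We will therefore establish our own dose, since unchanged pit lifetimes would otherwise be uninterpretable.

1. **Prepare the series.** We will measure starting osmolarity C₀ and add V(C₀/C − 1) of water to volume V for each target C. We will begin with twofold, threefold and fourfold dilutions, holding any chemoattractant constant.

2. **Inspect the cells.** Continuing protrusion will be taken as a hint of compensation.

3. **Collect paired forces.** Each cell will be probed before and about five minutes after dilution. A concanavalin A-coated cantilever will make contact at 100 pN for 5–10 seconds, withdraw 10 µm and hold. The step at rupture gives static tether force F.

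4. **Filter traces.** We will exclude multistep ruptures, which indicate several tethers, and tethers surviving beyond 15 seconds, in which actin can polymerize.

5. **Calculate apparent tension.** We will use T = F²/(8π²B), taking bending rigidity B as a constant 2.7 × 10⁻¹⁹ J. This borrowed value makes absolute tensions provisional.

6. **Fix the dose.** This is the decisive step. Pit lifetimes will be tested at the mildest dilution that reproducibly raises within-cell force. If none qualifies, we will extend the series before drawing conclusions. A flat force reading will not exclude small or short-lived increases, and changing the medium or time point will require another titration.

7. **Compare any additional strains at both times.** Strong shocks can mask different starting tensions.

8. **Confirm without dilution.** Because severe shocks have other effects, we will repeat the lifetime comparison under 40% radial stretch, checking that it raises tension in amoebae. Cells plated on an already stretched substrate will serve as controls.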